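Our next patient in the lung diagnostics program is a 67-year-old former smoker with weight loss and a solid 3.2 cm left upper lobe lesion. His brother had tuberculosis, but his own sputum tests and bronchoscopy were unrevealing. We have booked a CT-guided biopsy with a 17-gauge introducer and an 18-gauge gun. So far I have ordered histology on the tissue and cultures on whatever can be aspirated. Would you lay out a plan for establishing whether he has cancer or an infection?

Your orders need one important addition, which is a formalin-fixed cell block from part of the aspirate. As written, they look for cancer only in the cores, which can miss something like one cancer in ten. A block alone misses more, but it picks up different tumors, so using both can remove about half of those misses.

1. Agree on minimum volumes with pathology and microbiology in advance, because no best division is known.
2. Cut two or three cores, place them in 10% formalin, and request organism stains.
3. Take out the gun, connect a 10 mL syringe directly to the introducer, and aspirate before withdrawal. Try even if coring fails, as long as he is stable. Confirm the tip against the first images, since hemorrhage can enlarge the apparent target, and blood and necrosis hide tumor cells.
4. Set aside sterile, unfixed portions for tuberculosis PCR and for mycobacterial and fungal culture. Order both, as each misses cases. Inoculate the culture bottle directly if the laboratory permits, and add an anaerobic bottle if you suspect bacteria.
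5. Transfer everything left into formalin for the paraffin block. Do so even with excellent cores, which may still be read as benign when cancer is present. The block can also supply immunohistochemistry.
6. Watch for pneumothorax, which is common but seldom needs drainage, and for hemoptysis. Whether aspiration adds risk is uncertain.
7. Accept malignancy in either specimen as positive. If the lesion stays suspicious, pursue it despite benign pathology or proven tuberculosis, because the diseases can coexist. Negative microbiology does not exclude infection either.

Support for this approach is retrospective and limited, and extra cores or culture of a fresh core remain reasonable. To judge it in your program, record the specimens separately and divide cancers found only by the block by all confirmed cancers.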